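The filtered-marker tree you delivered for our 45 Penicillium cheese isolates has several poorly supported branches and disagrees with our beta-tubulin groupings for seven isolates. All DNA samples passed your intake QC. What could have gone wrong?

Most likely nothing failed in the lab, and the isolates are too closely related for every branch to be resolved. Start by checking where the seven move. Weakly supported shifts among close relatives are expected, while a strongly supported jump to a distant species suggests a sample problem. These are the causes to consider, likeliest first.

1. There may be too little variation. Cheese lineages are often nearly clonal, and beta-tubulin cannot reliably separate relatives such as P. camemberti and P. biforme. Collapse branches below 70% standard bootstrap or 95% ultrafast bootstrap in both trees and see which conflicts survive.

2. Beta-tubulin may have a different history from most of the genome, through incomplete lineage sorting or introgression. Gene concordance factors show how many markers back each grouping. Where most agree, favour the multilocus tree.

3. Samples may have been swapped or mixed, at your end or ours. Intake QC measures DNA quantity and quality, so it would miss both. Mixtures show up as two alleles at many sites in these haploid fungi, and need single-spore purification and fresh DNA.

4. Our filtering may have removed informative markers, retained paralogues or left some isolates with too much missing data. The remedy is to rebuild from single-copy markers present in at least 90% of isolates, then check whether the seven move when the other filters are relaxed.

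The quickest test is for us to extract beta-tubulin from each of the seven isolates' reads and compare it with your sequence. A clear mismatch points to a swap, a mixture or an amplified paralogue. A match points towards the other causes, although it cannot exclude swaps between isolates with identical sequences.

Please send us the seven IDs, your alignment and the chromatograms, and keep the original cultures. If the branches you need remain unresolved, the fallback is a genome-wide SNP analysis within each species complex, including ex-type reference strains where available.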